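A preparative treatment seldom confines itself to its intended job. The least durable parts of a sample give way first, and the finished specimen carries no record that they were there.

Immunologists, for example, map antibody targets by purifying influenza antigen with antibody fragments attached, then imaging the complexes. Antibodies that prefer an older strain can be missed, possibly because their fragments grip weakly and slip off during purification. The tight binders remain and make a convincing map. What survives a procedure cannot vouch for its completeness.

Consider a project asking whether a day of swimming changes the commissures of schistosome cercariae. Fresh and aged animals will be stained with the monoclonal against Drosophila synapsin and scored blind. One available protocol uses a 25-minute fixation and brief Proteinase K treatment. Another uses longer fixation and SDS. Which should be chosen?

The first route exposes a protein target to an enzyme meant for the tegument. Digestion corresponds to purification, and the synapsin epitope to the weakly held fragment, although the loss here is probably by cleavage. Commissures could be undercounted in both groups, hiding a real difference. The remedies also differ, since the immunologist adds older antigens, whereas the microscopist can drop the damaging step.

Which stains are vulnerable has to be learned by experience. Proteinase K impairs anti-synapsin staining, and even five minutes at 2 µg/mL often abolishes neural tubulin labeling while sparing flame cells. Choose the second route. Fix both groups for 2 hours in 4% formaldehyde, rinse, and permeabilize for 20 minutes in 1% SDS in PBS. If the commissures are faint, try tyramide amplification and continue to omit protease.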